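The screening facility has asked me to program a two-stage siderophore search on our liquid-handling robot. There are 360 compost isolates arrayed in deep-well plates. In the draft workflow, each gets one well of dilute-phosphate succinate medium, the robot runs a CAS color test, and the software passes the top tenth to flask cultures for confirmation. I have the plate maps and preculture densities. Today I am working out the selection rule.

Whatever I discard in stage one never reaches a flask, so false negatives are my main worry. One well means one carbon source, and a strong producer can be almost silent on succinate. Replacing it with glucose would just put other isolates at risk. I cannot predict which, so the most valuable change is to replicate the whole array onto both.

First, I will have the robot wash rich-medium precultures three times with saline and inoculate M9-type medium with no iron added. One plate set gets 20 mM glucose, another gets succinate, and a third gets 5 mM benzoate if the deck allows. Equimolar succinate supplies a third less carbon than glucose, so I should not read much into small differences.

Before the full run, I need a pilot on several isolates at about 70 mM phosphate and at a tenth of that. Lower phosphate is convenient for the dye, but might more than halve production. That penalty is not well established across strains and may partly reflect weaker buffering. I will log biomass and final pH, and adopt full strength if its titers are higher.

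Next come withdrawals on days 3, 5 and 9, since output can lag or fade. After pelleting, the robot will mix one volume of full-phosphate supernatant with four of water, diluting further when outside the linear range. Blanks get identical treatment, and desferrioxamine B standards go into equally diluted medium. I must verify that this medium reads like water with CAS. Signals lost through dilution will trigger a low-phosphate repeat.

Once the reagent is in and absorbance at 630 nm has settled, the script will compute (blank − sample)/blank, interpolate the concentration and multiply by the dilution factor.

My selection rule will use each isolate's maximum over all media and days. These estimates are only semiquantitative, so near ties at the cutoff advance together. I will also stamp the array onto CAS agar. Halo-forming liquid negatives and poor liquid growers get another medium before the software may drop them.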